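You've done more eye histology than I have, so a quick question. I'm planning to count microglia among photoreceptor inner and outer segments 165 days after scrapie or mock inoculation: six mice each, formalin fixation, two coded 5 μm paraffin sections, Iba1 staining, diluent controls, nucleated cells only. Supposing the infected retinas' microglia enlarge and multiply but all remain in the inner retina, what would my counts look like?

I'd start with where the cells are. Healthy microglia sit mainly in the plexiform and inner layers, leaving the photoreceptor segments almost empty, and on your supposition the infected ones stay inside too. Enlarged cells might extend processes outward, but their nuclei stay behind, so your nucleated-cell rule excludes them. Bigger cells are caught more often in 5 μm sections, but that can't inflate a count where there are none.

Next I'd consider whether the counting zone survives. By day 165, scrapie may have shortened the segments and thinned the outer nuclear layer, bringing inner microglia close to the pigment epithelium. Processing can also detach the retina. Misassigning cells would take near-total loss of the layers, which you'd see, so I'd count per length of retina and record any stretch without recognizable segments as unscorable. At staining, pigment could resemble chromogen, but your diluent controls would show that.

So I'd expect zero or nearly zero per section in both groups, with perhaps an occasional subretinal macrophage and no real difference. The infected inner retina would show more numerous, larger Iba1-positive cells, confirming that the stain worked, but none of them would enter your count.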